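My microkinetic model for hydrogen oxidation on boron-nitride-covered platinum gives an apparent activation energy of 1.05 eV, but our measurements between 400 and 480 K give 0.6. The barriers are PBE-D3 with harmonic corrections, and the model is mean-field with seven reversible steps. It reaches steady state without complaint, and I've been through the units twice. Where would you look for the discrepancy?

I'd look first at the predicted coverages. If one adsorbate nearly saturates the surface, the apparent activation energy includes the cost of freeing sites, which could easily add 0.45 eV. PBE-D3 tends to overbind on Pt, and missing lateral repulsion makes that worse.

Print the coverages and degrees of rate control, for both transition states and intermediates, at 400, 440 and 480 K. The apparent activation energy is approximately the sum of their enthalpies weighted by those degrees of control, so this shows where the 1.05 eV comes from. If O, OH or trapped water dominates, add coverage-dependent binding and try weakening its adsorption by 0.1 to 0.2 eV, keeping forward and reverse rates thermodynamically consistent.

If sites are free and one barrier controls the rate, suspect a missing pathway. Direct O + H is slow on Pt(111), whereas water reacting with O to give two OH offers an easier route. Add that if it is absent. Also include barriers for reactant entry beneath the BN and water escape, since either can control the rate.

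The controlling barrier may also depend on the BN's lateral position, which is usually unknown. A frozen sheet cannot lift over adsorbates, while a relaxed one may slide more than the real film can. Compute the pathway both fully relaxed and with the BN's x and y fixed at their starting values and z free, then run the model on each set to see whether it matters.

Next, consider whether you are modelling the active site. BN edges, defects or bare patches could carry most of the rate. Run the model with bare Pt energetics, and see whether measured rates scale with covered area, exposed area or island perimeter.

The measurement could also be limited by transport. Strong diffusion limitation roughly halves the apparent activation energy when diffusion is weakly activated, suggestively close to your ratio. Vary flow at fixed space velocity to test external transport, and particle or island size to test diffusion through pores or under BN.

Reaction orders in H₂, O₂ and water are the best experimental cross-check, compared at matching pressures and low conversion. Wrong orders point to coverages or mechanism. If they agree and transport is excluded, recompute the two or three controlling states with another functional, such as BEEF-vdW.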